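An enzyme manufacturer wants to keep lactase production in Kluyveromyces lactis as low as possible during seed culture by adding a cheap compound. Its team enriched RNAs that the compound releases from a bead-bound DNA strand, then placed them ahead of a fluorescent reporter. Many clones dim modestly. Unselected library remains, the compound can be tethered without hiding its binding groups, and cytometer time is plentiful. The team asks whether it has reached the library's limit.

**Why can these clones not establish the limit?**

All descend from RNAs that paired with the DNA strand. Capture selection enriches switches well, but loses those whose docking region pairs internally, however tightly they would control lactase.

**What would reach the missing candidates?**

Take unselected library through about ten separate rounds on compound-coupled resin, with blank-resin preclearing, twelve column volumes of wash and elution at roughly 500 µM compound. Clone rounds six, eight and ten, and presort for expression without compound. Begin with 100 clones apiece, calculating untreated divided by treated fluorescence after normalising to a constitutive colour.

**Suppose the late column pools have a median ratio of one. Should the team abandon them?**

No, they should receive the remaining screening effort. Resin selects binders, so a flat median is expected and can conceal an excellent switch. Detecting frequency f with 95% probability takes about 3/f clones, or 1,200 for one in 400. Support for this strategy is limited and a winner is not assured. Retransform any outlier, then check whether it pairs poorly with the DNA strand.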